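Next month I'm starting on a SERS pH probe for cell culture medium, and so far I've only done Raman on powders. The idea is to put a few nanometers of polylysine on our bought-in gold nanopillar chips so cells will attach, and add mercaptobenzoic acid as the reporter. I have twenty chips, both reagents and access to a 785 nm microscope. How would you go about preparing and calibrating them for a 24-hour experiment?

Put the mercaptobenzoic acid on first so its thiol reaches bare gold, then add polylysine. In the reverse order, the thiol might displace some of the thin polymer layer as it binds the gold.

- Soak chips in 1 mM reporter in ethanol for two hours, then rinse with ethanol and water. Drying makes flexible pillars lean into hot spots, so follow the supplier's routine consistently.
- Disinfect in 70% ethanol, avoiding UV, which damages thiol layers. Rinse, apply sterile 0.01% polylysine for 30 minutes, and rinse well.
- Precondition overnight in complete medium, since adsorbed protein shifts the response.
- Calibrate in that medium at 37 °C from pH 6 to 8 in steps of about 0.3, checked with a meter.
- Start near 1 mW for 1 to 5 seconds, averaging twenty spots. Plot the carboxylate band near 1400 to 1420 cm⁻¹, divided by the ring band near 1080, against pH. New peaks near 1000 and 1020 suggest decarboxylation, so lower the power.

I'd use four chips for setup, four for calibration, three for 24-hour cell-free drift and six with cells, leaving three spare. Confirm sensitivity around pH 7.4 before seeding.

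Use phenol red-free medium with stage CO₂, or HEPES-buffered medium without it, and recheck two pH values afterwards. Spots under cells report local pH, so use bare areas for the medium itself. If serum causes drift, try reducing it as far as your cells tolerate.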